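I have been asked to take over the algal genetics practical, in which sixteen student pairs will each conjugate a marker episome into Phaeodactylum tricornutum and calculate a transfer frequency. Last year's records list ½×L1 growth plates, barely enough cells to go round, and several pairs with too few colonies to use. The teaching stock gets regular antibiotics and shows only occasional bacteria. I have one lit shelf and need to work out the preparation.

Most people would squeeze in more mineral plates, but that leaves each pair's colony count unchanged. I will instead grow the diatoms for four days at 18°C on ½×L1 agar containing 5% LB. That should give about twice the cells, and about twice the exconjugants from each equal portion. Occasional bacteria do not rule this out, though I will look for overgrowth before dispensing at 5 × 10⁸ cells/mL. The benefit is not established across strains, so my rehearsal will include both media at matched cell density.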